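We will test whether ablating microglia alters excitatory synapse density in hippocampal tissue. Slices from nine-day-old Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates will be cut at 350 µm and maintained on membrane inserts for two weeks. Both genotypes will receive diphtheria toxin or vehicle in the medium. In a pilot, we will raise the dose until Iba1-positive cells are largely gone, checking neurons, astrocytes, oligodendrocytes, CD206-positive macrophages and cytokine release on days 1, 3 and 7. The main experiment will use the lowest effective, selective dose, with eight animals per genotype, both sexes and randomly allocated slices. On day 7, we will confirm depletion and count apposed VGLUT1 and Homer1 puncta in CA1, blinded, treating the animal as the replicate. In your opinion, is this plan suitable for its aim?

The first thing to consider is whether enough microglia will carry the receptor. Tmem119 expression is still maturing at nine days and tends to fall in culture, which could undermine a receptor driven directly by that promoter. Here, however, Cre removes the stop cassette permanently, and expression then depends on Cx3cr1. Any substantial population that escaped recombination would show up as surviving Iba1-positive cells in your pilot.

Selectivity is the next concern. Cx3cr1 is also expressed by border macrophages, but requiring Tmem119-driven recombination narrows the target, and you are checking CD206-positive cells directly. Ordinary mouse cells are highly resistant to diphtheria toxin, and toxin-treated, receptor-negative slices will reveal effects that do not depend on the receptor. The vehicle groups cover baseline differences between genotypes. Because you are treating isolated tissue, systemic illness and recruitment of circulating monocytes cannot confound the result.

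Dying microglia could also provoke cytokine release or astrocyte responses that alter synapses. Your measurements on days 1, 3 and 7 span both early and sustained reactions, and choosing the lowest effective, selective dose limits bystander injury. Some local response is part of ablation itself, which is the intervention you say you are testing. Poor toxin penetration or repopulation could weaken the contrast, but the pilot time course and final depletion check address both.

Finally, slicing cuts afferents and triggers synaptic remodeling. Two weeks on inserts allows much of the acute response to settle, and all groups share that history. Apposed VGLUT1 and Homer1 puncta are an appropriate structural measure of excitatory synapses, and requiring both markers reduces the chance of counting uncleared debris. Allocating slices from each animal to toxin or vehicle also helps separate treatment from preparation quality.

I am reasonably confident that the plan suits its aim, and that the risk of a misleading result about ablation in cultured hippocampal tissue is low. I would go ahead as planned.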